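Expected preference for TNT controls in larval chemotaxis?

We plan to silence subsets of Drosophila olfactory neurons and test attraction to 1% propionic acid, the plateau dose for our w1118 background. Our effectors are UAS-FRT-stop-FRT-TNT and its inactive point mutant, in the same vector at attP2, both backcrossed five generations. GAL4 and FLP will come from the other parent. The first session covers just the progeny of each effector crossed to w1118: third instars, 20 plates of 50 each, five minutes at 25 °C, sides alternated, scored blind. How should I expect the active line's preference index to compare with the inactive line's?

Any difference would need a route by which the two genotypes behave differently without GAL4 or FLP, and the obvious candidate is toxin leak. With an ordinary UAS-TNT line that deserves thought, because UAS constructs have some basal transcription and the light chain is an enzyme, so a little can cleave a lot of synaptobrevin. Your construct, however, has a transcriptional stop ahead of the toxin, and the w1118 parent supplies neither recombinase nor driver. You would need weak basal transcription to get through that stop, in the relevant neurons, at a level that alters behaviour. That seems very unlikely.

Insertion effects and marker dosage are the next possibilities. Both sets of larvae carry one copy of the same vector at attP2, so whatever the landing site or a mini-white marker does, it does to both. It might shift them slightly relative to plain w1118, but it shouldn't separate them from each other. Five backcrosses leave some original chromosome around the insert, yet the final cross makes that heterozygous over w1118, which gives little reason to predict a difference in either direction.

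Then there is the odour. Propionic acid attracts larvae, and you have already established the dose in this background. A plateau concentration could hide a slight loss of sensitivity, which limits what equal scores prove, but it makes equal scores more likely. Alternating sides and scoring blind take care of the main directional biases, and twenty plates should give a reasonably steady mean, even though individual plates will scatter.

I would expect both lines to show clear attraction, near your usual w1118 value, with the active line's preference index matching the inactive line's to within plate-to-plate variation. I'm quite sure of that, since the only designed difference between them lies in a protein that neither should be making in any meaningful amount. Run the session as you have described it and use it as the baseline for the silencing crosses.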